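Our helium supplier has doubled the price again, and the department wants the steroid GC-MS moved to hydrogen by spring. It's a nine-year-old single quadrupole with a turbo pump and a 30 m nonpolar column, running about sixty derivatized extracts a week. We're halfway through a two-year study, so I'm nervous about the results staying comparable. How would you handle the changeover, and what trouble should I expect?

I'd try to finish the study on helium, since hydrogen can change sensitivity and ion ratios. Gas saver mode, leak checks and nitrogen standby, if supported, may offset the price rise. If spring is firm, I'd do this:

1. Confirm hydrogen compatibility and pump capacity with the manufacturer. Arrange leak detection, automatic shutoff and vented exhausts, with a generator and new stainless tubing.
2. While still on helium, run 40 samples spanning your range, plus pooled QCs. Freeze matching underivatized aliquots.
3. Fit a 20 m × 0.18 mm column with the same phase and phase ratio, plus the recommended hydrogen source or drawout lens. Use a method translator, starting around 0.6 to 0.8 mL/min.
4. Allow two to four weeks for conditioning and validation. Expect high background and tailing initially, and possibly two- to fivefold poorer signal-to-noise. Avoid chlorinated solvents, which can form HCl.
5. Reestablish SIM windows, ion ratios, isomer separation, calibration and quantification limits, using labeled internal standards where possible.
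6. Run the stored aliquots and assess each steroid's bias against preset limits, say 15%.

Keep study groups balanced across the switch and record carrier gas in the analysis. Your weakest peaks are likeliest to fail, so keep a helium cylinder until the comparison passes, and send any failing assays to a helium instrument.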